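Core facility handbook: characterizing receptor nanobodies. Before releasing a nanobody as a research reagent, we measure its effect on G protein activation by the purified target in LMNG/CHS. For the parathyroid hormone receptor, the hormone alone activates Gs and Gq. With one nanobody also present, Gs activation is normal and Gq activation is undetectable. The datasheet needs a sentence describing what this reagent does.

1. Hold off on writing "selectively blocks Gq." Micelles, including those containing CHS, can silence one pathway for a particular ligand combination, so normal Gs activity is no safeguard.
2. Transfer receptor from that batch into bicelles or nanodiscs, because further detergent runs would reproduce any artifact.
3. Remeasure both pathways with buffer, hormone, nanobody and the pair, using the lipid buffer wells as baseline because basal activity can change.
4. If Gq recovers, describe the block as dependent on assay environment. If it does not, confirm in cells before claiming selectivity, since users will rely on that label.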